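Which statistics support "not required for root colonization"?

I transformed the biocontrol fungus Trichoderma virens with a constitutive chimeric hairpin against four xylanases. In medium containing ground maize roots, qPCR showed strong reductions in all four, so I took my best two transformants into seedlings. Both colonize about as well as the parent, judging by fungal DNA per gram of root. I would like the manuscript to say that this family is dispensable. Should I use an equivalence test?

A quick equivalence test could have you declaring four genes dispensable when some were fully expressed in the seedlings. Your knockdown was measured in flasks. In a living host, silenced targets can recover or overshoot the parent, possibly through cross-regulation within the family. Neither ground roots nor a constitutive promoter rules that out. The evidence comes from only a few pathogens, so find out what your fungus does:

1. Run a time course of the parent on seedlings grown as in your assay. Pick early and established harvests that catch every xylanase, including late ones.
2. Bring back all your independent transformants. Inoculate them alongside the parent and an empty-vector strain, with three or more biological replicates, and collect colonized roots at those times. Keep flasks for comparison and for spotting poor growth.
3. Run separate qPCRs for the four targets and any untargeted relatives. Place primers outside the cloned fragments so that you don't count hairpin RNA.
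4. Use stable references that amplify nothing from maize. Take ΔCq = target Cq − mean reference Cq, then ΔΔCq = line ΔCq − parent ΔCq from roots at the same harvest. With near-100% efficiencies, expression relative to the parent is 2^(−ΔΔCq).
5. Choose your lines afresh from those values, without averaging across genes. Look at abundance too, since a large rise in a rare transcript may contribute little.
6. Repeat the colonization assay, measuring transcripts again and total xylanase activity if you can. Plenty of activity can survive good transcript knockdown.

If independent lines stay silenced in roots and all colonize normally, an equivalence test with a margin set beforehand makes sense. Report it as tolerance of the reduction you achieved. If a xylanase escapes in every line, you need a new construct or a claim covering only the others.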